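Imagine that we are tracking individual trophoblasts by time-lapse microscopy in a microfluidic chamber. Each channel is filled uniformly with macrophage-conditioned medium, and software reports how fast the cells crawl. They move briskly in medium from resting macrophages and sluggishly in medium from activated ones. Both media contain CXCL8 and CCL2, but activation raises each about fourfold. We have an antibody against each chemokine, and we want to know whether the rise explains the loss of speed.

Most of you would flood the channel with antibody. But remember that the brisk cells were also bathed in these chemokines, and they appear to need them. Take everything away and you may get sluggish cells again, which looks exactly as though the antibody did nothing.

We want to trim the signal back to its resting level. A fourfold rise suggests removing about three quarters, though that arithmetic cannot give you a dose. Neither can a datasheet, which only describes blockade.

So let the tracks decide. Start with zero, then double from 0.125 to 2 µg/mL, adjusting for potency. Do this for each antibody and for the mixture, in activated and resting media, with matching isotype channels and a serum control.

Divide the speed regained over isotype in activated medium by the speed gap between the two isotype groups. Keep the lowest dose that scores near one and spares cells in resting medium, and recheck around it with new batches.

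Evidence for this bell-shaped response is thin, so test it by adding increasing chemokine to resting medium. If you switch to measuring invasion, titrate afresh.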